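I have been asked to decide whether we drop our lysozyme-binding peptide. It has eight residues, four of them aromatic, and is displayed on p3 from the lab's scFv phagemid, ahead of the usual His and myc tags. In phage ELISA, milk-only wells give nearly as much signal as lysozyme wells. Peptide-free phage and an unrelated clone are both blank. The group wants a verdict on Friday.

I can't call it nonspecific yet. An aromatic peptide and a long tagged linker can produce background together, and neither control contains that combination. I'll delete the tags and amber codon by inverse PCR, leaving signal peptide, peptide, three alanines and p3. Then I'll titrate both versions at matched virion concentrations on lysozyme and milk alone, with peptide-free phage for each vector. Evidence for this fix is narrow, so that plate decides. If background falls and lysozyme binding holds, we keep the peptide in the short vector. If background stays, I'll investigate plastic and milk binding.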